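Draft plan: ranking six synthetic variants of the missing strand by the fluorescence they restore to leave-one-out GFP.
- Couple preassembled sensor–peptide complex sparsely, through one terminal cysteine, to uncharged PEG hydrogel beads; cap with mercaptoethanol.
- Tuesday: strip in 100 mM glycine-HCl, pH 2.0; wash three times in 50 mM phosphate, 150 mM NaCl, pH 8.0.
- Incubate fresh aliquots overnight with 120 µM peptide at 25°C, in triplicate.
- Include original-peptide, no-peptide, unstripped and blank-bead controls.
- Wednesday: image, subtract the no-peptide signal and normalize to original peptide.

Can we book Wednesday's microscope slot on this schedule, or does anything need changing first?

The demanding step is the acid strip, because pH 2.0 unfolds GFP as well as releasing its missing strand, and the remaining protein must recover well enough to bind again. In solution, aggregation of the incomplete barrel would be a serious concern. Here the molecules are tethered sparsely, at a single point, to an uncharged hydrogel, which limits both contact between them and adsorption to the support. Starting from preassembled complex also allows the chromophore to form beforehand, and that covalent structure survives acid. Overnight recovery therefore need not wait for fresh maturation.

Incomplete stripping would appear as high no-peptide fluorescence, while failed refolding would appear as poor original-peptide recovery relative to unstripped beads. Blank beads reveal background from the support. Three washes in 50 mM phosphate should remove the glycine and restore a pH at which GFP fluoresces well, and capping removes reactive groups that might otherwise capture peptide. Fresh aliquots prevent carryover between variants and cumulative damage from repeated stripping.

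If all those controls behave, the most plausible remaining error is one of interpretation. At 120 µM, several variants may saturate the sensor, so peptides with quite different affinities could give similar signals, and a dim result could reflect either low occupancy or a dim complex. That would defeat an affinity ranking. The stated aim, however, is to rank restored fluorescence, which is exactly what a common high concentration and a long incubation measure. A tie under those conditions is a legitimate result, and a titration would answer a different question.

Variation in bead loading could blur close ranks, but aliquots drawn from the same coupled beads share that distribution, and triplicates will show which differences exceed the scatter. A separate trial of stripping and rebinding would take the same overnight period as the experiment and would only duplicate controls already included.

Nothing needs changing first. Book Wednesday's slot and run the plan as drafted.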